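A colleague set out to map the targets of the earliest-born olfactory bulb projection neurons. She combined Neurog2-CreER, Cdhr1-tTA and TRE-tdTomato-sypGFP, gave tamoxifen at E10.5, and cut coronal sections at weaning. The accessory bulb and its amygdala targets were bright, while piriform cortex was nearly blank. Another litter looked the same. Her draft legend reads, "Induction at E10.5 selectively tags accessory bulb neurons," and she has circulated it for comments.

The legend claims more than the images support. TRE-tdTomato-sypGFP displays accessory neurons well but barely displays main bulb mitral axons, so a mixed early population looks purely accessory. The additional litter carries the same reporter and therefore shares its blind spot. Transgene silencing might be responsible, although that is untested.

Two controls matter most. She should induce at E12.5, the peak of mitral tagging, and examine piriform cortex. If it remains blank then, its appearance after E10.5 induction says nothing about the driver. She should also repeat E10.5 with ROSA26-TRE-mGFP, changing neither drivers nor dose. Main bulb projections should be accepted if they can be followed from labeled mitral cells and are not processes of local cortical neurons.

Tau-mGFP-nLacZ would additionally show which cells recombine. Its nuclei are useful because bright membrane GFP fibers may obscure faint cell bodies.

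Accessory neurons can still be the earliest tagged without being the only ones. For now, the legend should read, "Axons were detected in accessory targets with TRE-tdTomato-sypGFP. Main bulb neurons may also have been tagged."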